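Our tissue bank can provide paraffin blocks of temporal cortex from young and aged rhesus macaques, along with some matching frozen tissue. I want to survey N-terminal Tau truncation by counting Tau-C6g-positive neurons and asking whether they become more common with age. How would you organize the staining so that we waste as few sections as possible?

Spend your first sections finding out whether a positive neuron means cleavage. Wild-type mouse brain stains with Tau-C6g in paraffin, although by available accounts its Tau lacks the epitope. In human Alzheimer sections, some staining resists preadsorption, though part of the signal may be real. Both are reasons to test macaque cortex before counting.

Confirm that macaque Tau matches human Tau around D13. Then run one aged block beside wild-type mouse brain and a positive control, using your intended retrieval and dilution. Leave the primary off adjacent sections and resolve any color there first. Continue only if the mouse brain is blank with Tau-C6g. Next, preadsorb the antibody separately with Caspase-6-digested and undigested recombinant Tau. Only the digest should erase the macaque signal.

You could try the frozen tissue on a denaturing blot. Recombinant digests give a band, but brain has no such track record, so its absence would not show that Tau is intact.

Keep the remaining blocks uncut until the pilot passes, and move the survey to another method if it fails.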